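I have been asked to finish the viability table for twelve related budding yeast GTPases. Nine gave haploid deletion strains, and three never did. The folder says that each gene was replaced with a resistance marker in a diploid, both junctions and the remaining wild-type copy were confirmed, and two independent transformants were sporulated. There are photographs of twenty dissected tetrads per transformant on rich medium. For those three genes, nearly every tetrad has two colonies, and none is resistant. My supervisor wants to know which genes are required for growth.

Three missing mutants in a gene family make me ask whether the mutations were ever made. When the only evidence is that a transformation yielded nothing, a bad construct or stubborn locus looks exactly like lethality. Repeating the attempt repeats the fault, and in a redundant family such faults can outnumber the essential genes. I would have to call those cases undetermined.

Here, though, each deletion was made and confirmed in the diploid. Meiosis then delivers it to two of the four spores, with no further integration needed. The gaps on these plates are places where a spore carrying the deletion was set down and failed to form a colony. The ordinary reading of tetrads applies, so I will score them as usual.

First, I will match each photograph to its diploid and genotyping record, and count colonies per tetrad.

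Second, I will tabulate the marker. A lethal deletion should give two survivors, both sensitive. An occasional tetrad with fewer is compatible with background spore death.

Third, I will confirm that the two transformants agree for each gene. An unlinked lethal mutation would leave about half the survivors resistant, and a chance linked mutation is unlikely to appear in both isolates.

Fourth, if the plates are still in the cold room, I will inspect the empty positions under the microscope. Arrested microcolonies would show that the spores germinated before growth stopped. If they never germinated, I will note that a germination requirement could explain the result.

Fifth, I will enter the nine recovered deletions as viable, with colony size in its own column.

Finally, I will enter the other three as essential for forming a colony from a spore on rich medium, giving the strain background and temperature. I do not need new conditional strains for that claim, and the table can go to my supervisor today.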